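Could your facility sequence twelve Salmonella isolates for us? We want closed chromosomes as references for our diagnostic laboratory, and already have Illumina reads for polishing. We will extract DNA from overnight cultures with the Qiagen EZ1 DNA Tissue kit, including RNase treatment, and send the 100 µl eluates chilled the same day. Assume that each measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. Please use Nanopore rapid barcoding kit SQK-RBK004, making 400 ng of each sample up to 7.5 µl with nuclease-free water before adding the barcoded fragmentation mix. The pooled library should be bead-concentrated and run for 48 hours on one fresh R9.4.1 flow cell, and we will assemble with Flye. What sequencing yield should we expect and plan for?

Twelve Salmonella chromosomes total about 58 Mb, so fiftyfold coverage requires roughly 3 Gb, or nearer 5 Gb allowing for uneven barcodes and unassigned reads. A fresh flow cell with a good rapid library can deliver 5 to 10 Gb. Your fragments are long enough that, even after transposase cutting, many reads should span the ribosomal operons, and the Illumina data will correct most residual base errors. Qubit measures double-stranded DNA selectively, so I also trust the input mass.

At 55 ng/µl, though, 400 ng takes 7.3 µl, leaving only 0.2 µl for water. The eluate will make up nearly three quarters of the 10 µl fragmentation reaction, so anything carried through the extraction reaches the transposase almost undiluted. The EZ1 uses chaotropic salts and magnetic silica particles, and its eluates can retain salt, wash solvent and some particles. An A260/280 of 1.85 says little about any of these, and neither Qubit nor fragment size would reveal them. Traces that are harmless when a microliter goes into a large PCR could matter here.

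If the transposase is inhibited, fewer molecules receive the barcoded ends to which sequencing adapters attach. Concentrating the pool on beads would remove contaminants, but only after that reaction had failed. We would load plenty of DNA with few usable ends, and the pores would stand mostly idle. A run yielding 1 Gb would give about seventeenfold coverage before losses, leaving the weaker barcodes unlikely to close. I cannot tell from your measurements whether inhibition will occur, but I would not budget on a normal yield from these eluates.

Each tube holds 5.5 µg, so you can easily afford some loss during purification. I would bead-clean each sample before barcoding, handling it gently and eluting in 10 mM Tris, then remeasure it and check A260/230. With that done, plan on about 5 Gb, which should close most or all twelve chromosomes, while allowing that the actual yield could differ twofold.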